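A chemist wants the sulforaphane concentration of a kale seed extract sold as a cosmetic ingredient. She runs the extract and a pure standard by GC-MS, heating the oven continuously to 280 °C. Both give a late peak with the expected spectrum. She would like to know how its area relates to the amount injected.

Heat turns sulforaphane into 3-butenyl isothiocyanate (3-BITC). Assuming first-order decay, the fraction surviving each zone is exp(−kt), where t is residence time and k increases with temperature. Minutes in the column can therefore cost more than moments somewhere hotter.

It follows that the oven should stay at 150 °C until sulforaphane has eluted. A 225 °C inlet split 20:1 and a 250–290 °C transfer line are crossed so quickly that cooling them gains little.

Now consider when the product arrives. Any 3-BITC formed in the inlet starts together and gives a sharp early peak. A molecule converted inside the column travels partway as slow sulforaphane and finishes as fast 3-BITC. Conversion points vary, so arrivals spread into a hump before sulforaphane, which integration of the early peak misses.

She should therefore trace m/z 113 throughout the standard's run and lower the elution temperature if that hump appears. Without it, peak areas give percent degradation as approximately 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)]. Below 1%, she can calibrate against an internal standard.

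Column loss rates are poorly known, so comparing internal-standard response ratios under both programs will show what her ramp costs.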